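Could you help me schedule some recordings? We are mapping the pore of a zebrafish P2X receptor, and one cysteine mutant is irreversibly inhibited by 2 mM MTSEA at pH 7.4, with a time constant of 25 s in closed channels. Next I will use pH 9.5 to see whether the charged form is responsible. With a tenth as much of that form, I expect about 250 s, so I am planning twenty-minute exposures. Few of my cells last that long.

Modification by millimolar MTSEA can run close to a maximum rate, apparently because a slow conformational change must expose the cysteine. The time constant then follows τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. Losing nine tenths of the charged form may only double τ, and extra thiolate at high pH need not speed anything up.

Provisionally expect 50 s and allow 200 to 250 s of cumulative exposure, extending it if no plateau appears. Evidence for this behavior is limited, so test your site:

1. Apply both 2 and 0.1 mM at each pH, allowing longer for dilute solutions.
2. Interleave reagent-free sweeps for rundown, include intracellular cysteine, and read inhibition after washout.
3. Calculate the charged fraction, 1/(1 + 10^(pH − 8.5)), from each final solution's measured pH.
4. Plot τ against 1/C separately for charged and neutral MTSEA, with a free intercept. The intercept is τmin, and slope divided by intercept is K.

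Favor the species that puts all four conditions in order on one rising line.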